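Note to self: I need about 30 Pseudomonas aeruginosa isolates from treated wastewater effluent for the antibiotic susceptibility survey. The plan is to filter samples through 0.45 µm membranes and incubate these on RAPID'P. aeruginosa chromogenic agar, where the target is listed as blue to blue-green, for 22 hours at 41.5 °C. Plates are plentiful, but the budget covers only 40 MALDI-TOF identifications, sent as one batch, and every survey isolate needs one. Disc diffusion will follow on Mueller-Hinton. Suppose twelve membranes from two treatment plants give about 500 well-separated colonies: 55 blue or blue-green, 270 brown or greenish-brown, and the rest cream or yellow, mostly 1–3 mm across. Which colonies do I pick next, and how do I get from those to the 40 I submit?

Fifty-five blue colonies look like enough for 40 submissions, but getting 30 isolates requires three quarters to be right, with no second batch. So consider what makes a colony blue. The color comes from an enzyme cleaving a chromogen, and other effluent organisms may share that activity. Meanwhile, P. aeruginosa makes its own green, yellow, red and brown pigments, which could turn that blue muddy.

That makes the 270 brown or greenish-brown colonies hard to discard. They grew on selective agar at 41.5 °C, as the target should, and could include much of your population. Picking only blue risks both a shortfall and a survey biased against strongly pigmented strains. Yet brown alone identifies nothing.

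Color spreading from neighbors is a smaller worry because the colonies are well separated. At 1–3 mm, most are also developed enough that longer incubation is unlikely to settle matters. Cream and yellow colonies show no sign of the chromogen reaction or of pigment dark enough to conceal it, so I would leave them.

Plates are the cheap resource, and Mueller-Hinton has no chromogen. A blue-green pigment diffusing into that agar must come from the organism itself, which is good independent evidence for P. aeruginosa.

Pick all 55 blue colonies and about 60 brown or greenish-brown ones, spread across the twelve membranes, recording each one's source and color. Streak them to purity on Mueller-Hinton at 37 °C and inspect for diffusible pigment over one to two days. Fill the 40 places with green or blue-green producers regardless of original color, representing both color groups and both plants, and spreading across membranes to limit duplicates. Use flat, spreading isolates with brown or no pigment for any remaining places. I am fairly confident this will deliver 30, although the identity of the brown colonies remains an expectation until the MALDI-TOF results return.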